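Can a cell change so much that it drops out of the count? Microglia, the immune cells of the brain, can. If they develop without the actin regulator Arp2/3, a subset loses much of the identifying marker CD11b, for reasons unknown. Routine selection then risks discarding the most abnormal ones.

My other reading concerned fly larvae. After a long pulse of genetically triggered killing and a recovery period, a stress reporter lights up mainly survivors, probably because advanced death exhausts it. The mechanisms needn't match, but in each case a weak signal conceals a strong effect.

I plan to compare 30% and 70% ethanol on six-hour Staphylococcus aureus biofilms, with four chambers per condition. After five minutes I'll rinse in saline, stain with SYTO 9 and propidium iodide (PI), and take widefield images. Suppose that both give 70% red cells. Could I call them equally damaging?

I would be assuming that my signal persists however bad the damage gets. PI is my CD11b or stress reporter, and it has nothing to stain once nucleic acids are gone. Whichever treatment empties more cells would be underrated more, and a real difference could vanish.

My reading couldn't predict where those cells end up. SYTO 9 happens to bind the cell's border too, and PI leaves it there, so apparently empty cells can pass as live. Since labs report mixed results, I must check this in my own chambers.

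I could claim only that each damages at least 70% of imaged cells, and only if extracellular red staining is minor. I'll inspect the green cells from both treatments by structured illumination, alongside untreated and killed controls. Then I'll add hollow rings to red interiors and compare those damaged fractions.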